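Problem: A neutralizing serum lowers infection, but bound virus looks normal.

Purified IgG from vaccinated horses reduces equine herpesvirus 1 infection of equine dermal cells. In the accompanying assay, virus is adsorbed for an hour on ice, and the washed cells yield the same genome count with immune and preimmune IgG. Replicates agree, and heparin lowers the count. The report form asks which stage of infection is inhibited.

Possible cause: Chilled cells may register initial heparan sulfate contact while missing stable attachment. IgG with no effect on ice could remove about half the retained virus at 37°C. The heparin result does not exclude this.

Action: Add a warm measurement before assigning a stage.

1. Hold virus with buffer, preimmune IgG or neutralizing IgG for two hours at 37°C. Use the same mixtures for both binding temperatures and for infectivity.
2. Inoculate cells at 37°C for 20 minutes, exchange into medium with matching IgG, and fix 100 minutes afterward.
3. Count every cell-associated particle, omitting protease treatment.
4. Using distinct capsid and envelope labels, determine the fraction of capsids that are envelope-free. Genome qPCR cannot supply this fraction.

Interpretation: A reduced warm total suggests defective stable attachment. A preserved total with a reduced envelope-free fraction supports blocked penetration. Report both if both decline.

Limits: This discrepancy is not established for equine viruses. Sample earlier times to check whether particles were degraded. Without warm data, record "cold binding not reduced; attachment at 37°C not assessed."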